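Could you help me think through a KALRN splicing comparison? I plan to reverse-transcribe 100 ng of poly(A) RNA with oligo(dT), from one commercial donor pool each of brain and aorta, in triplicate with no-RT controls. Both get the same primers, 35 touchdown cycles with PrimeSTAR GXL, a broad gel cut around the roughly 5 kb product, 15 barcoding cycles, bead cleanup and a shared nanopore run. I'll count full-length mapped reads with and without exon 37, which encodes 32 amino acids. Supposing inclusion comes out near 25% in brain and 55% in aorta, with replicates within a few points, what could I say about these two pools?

If this comparison turned out wrong despite tight replicates and clean no-RT controls, I'd look for a step that favours one isoform reproducibly. My first suspect is the advantage of the shorter, skipped product through 50 PCR cycles, size selection and sequencing. But exon 37 is 96 nucleotides, only about 2% of the amplicon, so a broad gel cut and beads should retain both forms almost equally. Going from 25% to 55% is a roughly 3.7-fold change in inclusion odds, and a bias shared by both tissues cancels from that ratio. I could imagine the absolute percentages shifting modestly, but not a 30-point gap appearing.

Next I wonder whether very few molecules survive as long cDNA, especially in aorta, so that many reads represent a handful of templates. That would scatter the results, however. Provided the triplicates are separate reverse transcriptions, agreement within a few points argues strongly against it.

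Then I consider what never enters the count. KALRN has alternative starts and ends, and I only see transcripts that carry both primer sites and were copied far enough from the poly(A) tail. Unequal RNA integrity could favour nearer 3′ ends in one pool. To create this gap, though, the quality difference would need to be substantial and exon 37 tightly coupled to end choice. Nothing here suggests that combination, so I treat it as a limit on which transcripts the result describes.

I'd therefore accept the result. Among polyadenylated KALRN transcripts spanning these primers, exon 37 inclusion is about 30 points higher, or roughly twice as frequent, in this aorta pool than in this brain pool. The replicates establish technical reproducibility for those two pools, while variation between people and the cell types responsible remain open questions.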